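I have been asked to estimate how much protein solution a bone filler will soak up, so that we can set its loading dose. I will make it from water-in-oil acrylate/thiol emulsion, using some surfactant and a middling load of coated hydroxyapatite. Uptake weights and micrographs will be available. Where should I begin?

Uptake depends on accessible pores, so my dose depends on how I emulsify. I'll hold back one water portion, add surfactant thinned with monomer, then shake that portion in. This makes a stable emulsion and joined-up pores. The evidence is still slim, but routine premixing prevents stability, and adding surfactant at the very end seals the pores.

Experience differs among labs, so I'll try each sequence with surfactant amount and mixing unchanged, then image broken pieces. I'll base the protein dose on the simplest stable preparation with visible windows.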